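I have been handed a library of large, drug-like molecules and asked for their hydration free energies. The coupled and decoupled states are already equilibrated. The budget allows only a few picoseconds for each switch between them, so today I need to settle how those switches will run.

Most people would try linear soft-core coupling, but water then escapes the growing solute late, dissipating work. I'll keep soft cores and add enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

I need each end state's mean μ and standard deviation σ of ΔU = U_B − U_A. These give E = (1−λ)μ_A + λμ_B and a starting s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Negative s drags lagging configurations toward the moving offset, clearing the cavity sooner. I'll count the offset's change as work and add E(1) to my A-to-B estimate.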